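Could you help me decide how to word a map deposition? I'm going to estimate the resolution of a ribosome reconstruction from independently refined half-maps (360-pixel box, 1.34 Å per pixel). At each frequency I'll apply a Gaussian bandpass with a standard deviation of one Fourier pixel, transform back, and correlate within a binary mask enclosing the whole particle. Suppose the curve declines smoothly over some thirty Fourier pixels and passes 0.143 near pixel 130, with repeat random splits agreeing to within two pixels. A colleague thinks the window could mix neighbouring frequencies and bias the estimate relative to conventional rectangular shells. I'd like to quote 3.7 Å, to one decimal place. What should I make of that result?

Your box spans 482.4 Å, so a crossing at pixel 130 corresponds to 3.71 Å. Two pixels either way gives about 3.65 to 3.77 Å.

Your colleague is right that the window mixes neighbouring frequencies. That could move the crossing if the correlation dropped abruptly, or the power changed steeply, within a pixel or two. Your window, however, is symmetric and only about 2.4 pixels wide at half height, while the curve declines smoothly over thirty. Contributions from either side largely cancel, leaving a shift of roughly a few tenths of a pixel at most for an ordinary amplitude falloff. Since one pixel here is worth about 0.03 Å, that is around 0.01 Å, smaller than the variation between your splits.

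The estimate holds to one decimal place. You could write: "The resolution is 3.7 Å at the 0.143 threshold, determined by correlating independently refined half-maps within a binary mask enclosing the particle, after Gaussian bandpass filtering with a standard deviation of one Fourier pixel."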